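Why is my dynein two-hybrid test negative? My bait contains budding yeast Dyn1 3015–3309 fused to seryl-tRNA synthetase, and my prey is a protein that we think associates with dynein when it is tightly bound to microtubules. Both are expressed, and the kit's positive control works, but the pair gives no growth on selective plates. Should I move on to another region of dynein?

Rebuild the bait before abandoning this region. The fusion junction sets the register of dynein's stalk helices, which controls the binding domain's shape in a two-hybrid assay too. Your boundaries give the weak 89:82 register, so a prey that prefers the strong state can be missed despite good expression.

Remove the native stalk and keep Dyn1 3097–3220. Place it directly in the synthetase's coiled coil, flanked by 23 residues of the outgoing helix and 29 of the return helix. Add no flexible linkers at those joins. Retest beside your old bait and a kinesin motor domain on the same scaffold.

Simply trimming four residues to 3019–3309 gives the 85:82 register, but full strong binding also requires a K3077C/A3250C disulfide. You cannot rely on that bond in the reducing interior of yeast. If your prey needs the stalk, test that version as purified, cross-linked protein in non-reducing buffer.

Check the purified graft's microtubule Kd as well. Expect approximately 1 µM, with your original perhaps ninefold weaker. Confirm a hit's state preference using the whole motor domain without nucleotide and with ATP plus vanadate.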